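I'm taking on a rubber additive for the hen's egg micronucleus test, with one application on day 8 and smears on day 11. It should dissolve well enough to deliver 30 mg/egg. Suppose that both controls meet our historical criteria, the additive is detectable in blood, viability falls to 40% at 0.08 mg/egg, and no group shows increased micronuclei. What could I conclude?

I would have a valid run covering a tiny part of the deliverable range, with mortality excluding the rest. A measurement made on survivors says nothing about doses that leave none, and there is no rule that a substance must show its other effects before it kills. Here the controls would show that the assay worked, and the blood analysis that the additive got in. Neither would show that enough got in to induce micronuclei. Calling it negative could clear a genotoxin.

So I could write only that there was no increase up to 0.08 mg/egg on this schedule. Strong toxicity below 1 mg/egg is just the circumstance in which day 8 can mislead. Benzo[a]pyrene looks inactive then, yet is plainly positive when given on day 9. The extra day can buy a two- to tenfold increase in dose, although the examples are few and the basis is unknown. It's tempting to build up exposure over three days, but that has no demonstrated payoff in detection.

Before reaching a verdict, I'd find the limit for a single day-9 application, searching past 0.8 mg/egg. I'd test at least three doses up to it, with fresh controls, scoring six viable eggs per group on day 11. A flagged increase that exceeds our historical range and is dose-dependent or reproducible would make it positive. Only if that run were also flat would I report a negative.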